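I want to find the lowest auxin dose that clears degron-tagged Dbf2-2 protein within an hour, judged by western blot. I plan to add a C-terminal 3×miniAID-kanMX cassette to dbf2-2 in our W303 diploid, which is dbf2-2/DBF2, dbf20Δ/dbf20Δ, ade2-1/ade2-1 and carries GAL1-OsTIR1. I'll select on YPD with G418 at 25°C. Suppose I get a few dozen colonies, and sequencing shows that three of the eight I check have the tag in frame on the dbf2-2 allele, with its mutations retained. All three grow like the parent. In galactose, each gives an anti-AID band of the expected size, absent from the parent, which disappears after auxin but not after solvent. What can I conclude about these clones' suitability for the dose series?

Your measurement is the loss of an anti-AID band within an hour, so what matters is which molecules make that band and why they vanish. The antibody sees the tag, whatever it is attached to, and says nothing about kinase activity.

Could the band be something other than tagged Dbf2-2? A cross-reacting yeast protein or OsTIR1 should also appear in the parent grown in galactose. Tagged wild-type Dbf2 would run at the same position, and the cassette could have landed on either allele, but your sequencing places it with the mutations. A second integration in all three clones is improbable, and three out of eight is an unremarkable yield with two targets available.

The band could also disappear for the wrong reason. Dbf2-2 is temperature sensitive and might be unstable on its own, but it persists in solvent, which argues against both spontaneous loss and a vehicle effect. Its abundance should not fall through a mitotic arrest caused by depletion either, since untagged Dbf2 remains to keep the cells dividing. The ade2-1 pigment can trouble fluorescence imaging, but should not imitate or hide a band on a blot.

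That wild-type copy does make normal growth uninformative about whether the fusion works. Even without Dbf20, the cells could grow well with a completely inactive tagged protein. This would matter if you wanted a depletion phenotype, but you are asking about protein clearance, and untagged Dbf2 is invisible to your antibody.

I would conclude, with high confidence, that all three clones are suitable, and run the series with one, keeping the others as replicates. Hold the galactose induction and the 25°C temperature constant, because OsTIR1 levels and mutant folding could shift the dose required. Include a dilution series of the solvent-treated extract, so that cleared means below a stated fraction of the starting signal. The resulting dose will apply to this diploid under these conditions, and will not establish that the tagged kinase is functional.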